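Until enough time has passed, a slow response and an absent response give the same reading. Let me show you this in two different laboratories.

Neuroscientists use a drug called ZD7288 to ask whether a neuron's firing depends on a particular current. In thick, cool slices of spinal cord, blocking that current can take well over an hour, probably in part because the drug reaches deep cells slowly. Borrow the brief exposure used for thin, warm slices, and dependent neurons seem indifferent.

Microbiologists look for resistant survivors in the clear zone around an antibiotic disk. With certain bacteria that degrade meropenem, the zone can be empty at twenty hours and contain colonies at forty, because the survivors take longer to grow into view. An overnight reading misses them.

In both, a timetable suited to quick cases turns "not yet" into "no". Now try a problem from coatings.

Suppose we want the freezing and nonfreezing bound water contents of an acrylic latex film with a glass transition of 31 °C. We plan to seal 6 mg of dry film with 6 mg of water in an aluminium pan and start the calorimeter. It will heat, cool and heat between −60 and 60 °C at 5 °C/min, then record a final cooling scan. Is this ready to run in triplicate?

Ask how long the sample gets to respond. Those preliminary ramps last little more than an hour, and whatever is unfinished by then will be scored as impossible. The film is our thick slice, the water our drug, and an empty stretch of baseline our clear zone. We risk concluding that this polymer binds little water, none of it freezable.

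The analogy cannot tell us the size of the error, but for acrylics like this, expect the freezing bound water peak to be missing and total bound water to be roughly 15–50% low. The water probably hasn't had time to get in, although the evidence covers few formulations.

So change the preparation. Weigh the dry pieces and immerse them in excess deionized water for seven days before they go into pans. Weigh spare pieces daily, and if they never level off, report your values as belonging to that soak time. Then run the same program, and look for freezing bound water between −40 and −50 °C on the final cooling. If you see none, soak longer before you write down zero.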